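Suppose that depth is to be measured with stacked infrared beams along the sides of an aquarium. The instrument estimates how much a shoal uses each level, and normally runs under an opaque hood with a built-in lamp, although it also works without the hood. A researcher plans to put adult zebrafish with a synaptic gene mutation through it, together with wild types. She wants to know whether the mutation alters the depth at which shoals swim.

Every reading comes from a genotype in particular surroundings. For one depth zone, write wild-type occupancy in setting s as W(s), and mutant occupancy as W(s) + G(s). Hooded recordings estimate only G(hooded), however many are collected.

Showing that W stays constant puts no constraint on G. Indeed, enclosure leaves wild types evidently unchanged while shrinking or erasing nrxn2 bottom-dwelling and bringing out nrxn1 surface-dwelling. If shelter relieves anxiety in the bottom-dwellers, a hood might do likewise. For this gene and instrument, she therefore needs to estimate

D = G(hooded) − G(exposed).

That requires four conditions: both genotypes, each hooded and uncovered in the lit room. Tank and water depth must stay fixed, or their effects enter D. Fresh shoals keep prior experience out of it. Tankmates influence one another, so the replicate is the shoal, with about four per condition initially.

Movement from middle to top leaves bottom occupancy unchanged, so the beams must resolve all three thirds. Normal depth requires confidence intervals excluding a meaningful G in both settings. She should run all four conditions and report both gaps alongside D.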